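A Bacillus film on a seedling root can be thicker than the root itself, yet much of it slides off during rinsing. Counts from washed roots therefore shortchange strains that clump. The general hazard is that a cleaning step removes the target in one of its physical forms, and nobody measures the waste.

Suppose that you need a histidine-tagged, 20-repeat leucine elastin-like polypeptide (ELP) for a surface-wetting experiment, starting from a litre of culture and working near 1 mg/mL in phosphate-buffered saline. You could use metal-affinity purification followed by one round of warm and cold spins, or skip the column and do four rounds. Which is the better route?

Each round sends away a fraction unexamined, and anything still clumped goes with it. The cold spin acts as the rinse, with ELP aggregates in place of the bacterial film. Four rounds give four chances to lose product and mistake the loss for low expression. Unlike the biofilm, however, these clumps are ones we can afford to break up beforehand.

Take the column route. Short, hydrophobic ELPs can persist as aggregates well below their assembly temperature, even where longer relatives cycle normally. This is not seen in all labs, and the figures below are starting points, so verify recovery.

1. Lyse in 8 M urea, purify by metal affinity, and exchange into cold buffer.
2. Warm just until the protein aggregates, spin promptly, and chill the pellet.
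3. Resuspend ice-cold, preferably using over 2.5 mL per milligram.
4. Bath sonicate on ice for 30 minutes, replenishing the ice.
5. Spin a sample cold and compare both fractions on a gel. If ELP pellets, add cold buffer and sonicate again before spinning the remainder.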